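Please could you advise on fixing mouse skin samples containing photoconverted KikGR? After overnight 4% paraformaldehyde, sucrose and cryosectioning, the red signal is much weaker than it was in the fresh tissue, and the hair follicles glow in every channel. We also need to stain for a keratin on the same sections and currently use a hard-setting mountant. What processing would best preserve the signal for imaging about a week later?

I would shorten the fixation and change to a non-setting mountant. Overnight paraformaldehyde can weaken KikGR and increases background, and curing mountants can cost further signal. The follicle glow is mostly natural hair shaft autofluorescence, so expect some to remain.

- Fix thin strips, flattened on filter paper, in fresh, methanol-free 4% paraformaldehyde in PBS at pH 7.4 for 1 to 2 hours at 4 °C. Wash well, and protect from light throughout to avoid bleaching and stray conversion.
- Leave in 30% sucrose overnight at 4 °C, freeze in OCT and cut at 10 to 15 µm. Dry the sections for about 30 minutes only.
- Block in 5% serum with 0.1% Triton X-100, apply the keratin primary overnight at 4 °C, and use an Alexa Fluor 647 secondary to keep green and red free. A rabbit or guinea pig primary avoids background from endogenous mouse IgG. Avoid methanol, acetone and heat retrieval, which can destroy the fluorescence.
- Mount in buffered glycerol at about pH 8 or a non-curing antifade such as SlowFade Diamond. Seal with VALAP or a coverslip sealant, since nail varnish solvents can quench fluorescent proteins.

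For imaging a week later, keep the blocks at −80 °C, then section and stain in the last day or two. Store mounted slides dark at 4 °C. Capture red first and any DAPI last, because violet light can convert KikGR even after fixation.

Clip the hair before collection, and process unconverted and KikGR-negative skin alongside to set the background. True converted cells should have a raised red to green ratio, whereas hair glows broadly. Spectral unmixing can help if they overlap, but test chemical quenchers first because they can dim your signal.

On the first run, image a section in PBS before staining and again after mounting to locate any loss. If it is already weak, try 1 to 2% paraformaldehyde for 2 hours. An anti-KikGR antibody won't rescue it, as it cannot distinguish red from green.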